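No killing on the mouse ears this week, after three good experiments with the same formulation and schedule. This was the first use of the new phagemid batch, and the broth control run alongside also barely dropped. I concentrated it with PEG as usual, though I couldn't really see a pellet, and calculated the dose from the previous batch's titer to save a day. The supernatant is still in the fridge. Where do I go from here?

My best bet is that the new batch contains far fewer active particles than you assumed. The failed broth control points to the prep rather than the mice, and the missing pellet fits, although small pellets can be hard to see.

Keep the supernatant and titer it today alongside the concentrate and any remaining good batch. Mix tenfold dilutions with excess log-phase recipient cells, allow your usual adsorption and recovery time, and select for the phagemid marker. Use a recipient the payload cannot kill, and include a cells-only control. Compare total transducing units (titer times volume) to separate the causes, likeliest first:

1. If most particles are in the supernatant, precipitation failed or the pellet slid off. Check that both PEG and salt went in, then bring it to your usual concentrations, typically 4% PEG 8000 with 0.5 M NaCl for M13, or 10% with 1 M for tailed particles. Chill overnight and spin at 12,000 g for 30 minutes at 4 °C. Mark the tube's outer wall and rinse it when resuspending, since particles often form an invisible film.
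2. If both fractions are low, production failed. Restart from a fresh colony with selection for phagemid and helper, check the helper infection or induction step, and titer before adding PEG.
3. If the concentrate's titer is normal, suspect the payload. Compare broth killing with the old batch at matched MOI. If only the new one fails, sequence the cassette and remake it from verified stock. If both fail, restreak the target strain from the freezer.

Record this week's experiment as having an unverified dose, and calculate what the mice actually received once you have the titer. Before dosing more animals, require a fresh titer and a passing broth kill from every batch, including anything you rescue.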